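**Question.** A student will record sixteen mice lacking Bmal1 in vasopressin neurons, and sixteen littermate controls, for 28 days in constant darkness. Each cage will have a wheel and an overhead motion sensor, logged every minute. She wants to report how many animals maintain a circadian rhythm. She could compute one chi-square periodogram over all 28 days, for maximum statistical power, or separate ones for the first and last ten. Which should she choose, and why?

**Model answer.** A single statistic for a long record treats the process as unchanging, although the question is whether it lasts. If an oscillation dies away partway through, its early cycles can still push the overall statistic past the significance threshold. The test then shows only that a rhythm was present at some time.

These mutants initially run with a split, long-period pattern, but most can become arrhythmic on wheels after about 10–20 days in darkness. A 28-day periodogram could pass them on their opening cycles, inflating the number said to maintain a rhythm.

She should use separate windows. The line usually keeps a weak rhythm under motion sensors without wheels, but it doesn't follow that wheels will preserve or improve it. Because the discrepancy has no established cause and other laboratories' findings are mixed, she must check her own animals.

She should score days 1–10 and 19–28 for each mouse, locate any loss on its actogram, and verify that controls stay significant in ten-day windows and that mutants still run enough to assess. She should then treat the motion data identically, since loss in running alone would suggest a defect in that output, and give the fraction rhythmic for each window and each readout.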